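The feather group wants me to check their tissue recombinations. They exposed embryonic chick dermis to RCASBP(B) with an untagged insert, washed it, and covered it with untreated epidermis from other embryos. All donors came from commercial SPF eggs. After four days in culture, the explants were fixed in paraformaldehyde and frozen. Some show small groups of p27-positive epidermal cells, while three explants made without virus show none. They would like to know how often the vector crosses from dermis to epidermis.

Each piece of epidermis brings its donor's genome with it, and that probably includes endogenous proviruses. Some make Gag without releasing virus, regardless of SPF status, and the resulting patches can imitate small foci of infection. Donors from one flock differ, so the three untreated explants cannot speak for the rest. What is known about frequency comes from White Leghorn heads, and I have no rate for cultured skin, but I cannot assume it is zero. A p19 stain would light up the same cells, and PCR for the p27 region would be positive in nearly any donor.

What marks a true crossing is the subgroup B envelope, because the endogenous loci belong to E. My plan is as follows.

1. I will confirm the subgroup from the plasmid map and obtain chicken antiserum specific to B.
2. I will titrate it on known infected and untreated skin. The 1:5000 starting dilution is for anti-A, so I must find the right one for B myself.
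3. I will incubate cryosections overnight at 4°C and detect with fluorescent anti-chicken IgY, including a secondary-only control for IgY already in the tissue.
4. I will stain about every fifth section of untreated skin from additional donors for Gag. Any positive area is my best specificity control and should be negative for the B envelope.
5. If I cannot get a clean antiserum, I will switch to in situ hybridization against the B-specific regions of gp85.
6. I will score a crossing only where epidermal cells show the B signal, and report the fraction of explants with envelope-positive dermis in which this occurs.

Epidermal groups with p27 alone will not be counted. If the group also wants to claim that the insert is expressed in the epidermis, that will need its own assay.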